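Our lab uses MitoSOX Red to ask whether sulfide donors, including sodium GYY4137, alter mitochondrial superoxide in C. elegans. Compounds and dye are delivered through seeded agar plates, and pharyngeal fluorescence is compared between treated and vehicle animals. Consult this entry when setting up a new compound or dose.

1. Keep GYY4137 off staining plates, because 100 µM can quench 10 µM MitoSOX and imitate superoxide suppression.
2. Test each compound without worms, because evidence is limited and donors differ. Use plates and superoxide-generating buffer, calculating (dye with compound − compound alone) / (dye with vehicle − vehicle alone). Ratios reliably below one exclude co-exposure.
3. For GYY4137 or other interfering compounds, treat first, wash three times in M9, and stain on compound-free plates, so that all groups receive equally active probe.
4. Pilot the timing, since effects may fade after withdrawal.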